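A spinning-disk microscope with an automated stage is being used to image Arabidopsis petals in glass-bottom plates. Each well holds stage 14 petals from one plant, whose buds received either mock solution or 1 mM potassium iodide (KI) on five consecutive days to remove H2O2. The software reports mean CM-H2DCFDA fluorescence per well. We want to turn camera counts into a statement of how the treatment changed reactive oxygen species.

Below saturation, intensity is approximately I = B + gS, where B is background, g is instrument sensitivity and S is the amount of oxidized dye. With settings fixed, g cancels:

R = (I_KI − B)/(I_mock − B) = S_KI/S_mock.

This ratio describes one dye. Letting it represent the whole treatment assumes that superoxide, being upstream of H2O2, stays constant. But H2O2 appears to restrain superoxide accumulation, and repeated KI raises the superoxide signal in mature petals. Two changing quantities require two measurements.

Therefore, load sibling petals for 30 minutes with either 40 µM dihydroethidium (DHE) for superoxide or 10 µM CM-H2DCFDA, washing the latter three times. Saturation breaks the equation, so set exposure on the group expected to be brighter: KI for DHE, mock for CM-H2DCFDA. Lock the settings and measure the middle of the adaxial blade.

Expect R > 1 for DHE and R < 1 for CM-H2DCFDA. A phenotype could then reflect either change or both. The rise rests on images, and laboratories report mixed results, so establish its direction and size in your plates.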